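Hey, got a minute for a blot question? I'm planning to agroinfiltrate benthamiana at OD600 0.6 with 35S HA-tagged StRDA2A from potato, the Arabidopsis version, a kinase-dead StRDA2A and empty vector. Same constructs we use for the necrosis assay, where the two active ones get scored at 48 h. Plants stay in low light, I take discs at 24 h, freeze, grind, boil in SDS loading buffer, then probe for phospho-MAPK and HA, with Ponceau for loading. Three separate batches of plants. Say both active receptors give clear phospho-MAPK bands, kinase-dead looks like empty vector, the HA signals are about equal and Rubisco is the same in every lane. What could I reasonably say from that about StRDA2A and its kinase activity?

Agrobacterium and infiltration wounding can both activate MAPKs, but the empty-vector and kinase-dead samples share those treatments, along with the low light and HA tag where relevant. Cutting discs can also trigger phosphorylation within minutes, so prompt freezing matters, although uniform handling would not selectively affect the two active constructs. Boiling in SDS then stops kinases and phosphatases alike.

A more specific concern is that dying tissue might generate the signal. That would require substantial damage by 24 h, a day before necrosis is scored. Equal Rubisco and HA signals argue against extensive breakdown, and MAPK activation normally precedes this kind of immune cell death. Early commitment to death is not excluded, but it would itself be a consequence of the active receptor.

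The result would therefore support the conclusion that StRDA2A, like the Arabidopsis receptor, induces MAPK phosphorylation when transiently overexpressed in N. benthamiana, and that this requires an intact kinase domain, consistent with dependence on its catalytic activity. Equal HA signals exclude poor accumulation as the reason the mutant fails. The claim should stop short of direct phosphorylation of MAPKs, ligand recognition or behaviour at native levels in potato.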